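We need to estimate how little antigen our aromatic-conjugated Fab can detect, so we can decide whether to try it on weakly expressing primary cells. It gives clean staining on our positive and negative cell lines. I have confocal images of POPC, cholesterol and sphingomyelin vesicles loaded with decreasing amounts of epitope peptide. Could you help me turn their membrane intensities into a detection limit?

Uncoated cholesterol-rich vesicles can bind aromatic Fab conjugates independently of antigen, even when cells, probably protected by surface carbohydrates, do not. Your low-density readings could therefore be mostly lipid binding.

Before fitting, prepare peptide-free vesicles containing 0–5 mol% DSPE-PEG2000. At your staining concentration, find the minimum that returns membrane/background intensity to the unconjugated Fab's value. Expect about 3 mol%, a provisional figure from one Fab. Remake the dilution series with that coating, then find the lowest density reliably exceeding peptide-free and alanine-mutant controls. Verify that limit on cells, where affinity may differ.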